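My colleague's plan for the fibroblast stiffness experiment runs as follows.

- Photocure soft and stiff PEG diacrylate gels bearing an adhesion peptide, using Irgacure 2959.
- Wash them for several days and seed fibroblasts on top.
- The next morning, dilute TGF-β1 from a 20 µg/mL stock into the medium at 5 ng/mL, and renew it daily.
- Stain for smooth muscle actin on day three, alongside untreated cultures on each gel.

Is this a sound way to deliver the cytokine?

Yes, the dosing is sound. These ingredients cause trouble when dilute TGF-β1 is in the precursor during photocuring, after which very little comes out in detectable form. Here it arrives in the medium days after the lamp is switched off, and the cells sit on the surface. It meets no curing reaction and has no mesh to escape before reaching them, so it makes no difference whether damage, tethering or trapping explains that loss. No release pilot or change of loading is needed. Run the plan as written.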